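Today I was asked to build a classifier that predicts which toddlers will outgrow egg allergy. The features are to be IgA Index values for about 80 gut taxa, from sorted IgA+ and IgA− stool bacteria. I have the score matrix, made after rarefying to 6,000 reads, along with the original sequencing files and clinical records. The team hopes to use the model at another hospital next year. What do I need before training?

I should first recover each child's raw totals and compute rel_depth = log2(IgA+ reads / IgA− reads). Lopsided sequencing can leave a trace in the index that survives rarefaction, so my classifier could learn a library artefact that fails elsewhere. I will plot rel_depth by outcome, test it against the profiles by PERMANOVA, and screen features within training folds using index ~ outcome + rel_depth + batch + age + sex. The classifier must also beat one built on those covariates alone. If the outcomes scarcely overlap in rel_depth, I will report the data as confounded.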